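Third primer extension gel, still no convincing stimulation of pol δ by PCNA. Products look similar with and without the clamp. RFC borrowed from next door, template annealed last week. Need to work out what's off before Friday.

My best bet is that either pol δ is doing too well alone or PCNA isn't getting loaded. The existing gels should point the way: long products in both lanes suggest the first, and short products in both suggest the second.

1. Too much polymerase or time would hide processivity through rebinding. I'll try 10 nM template with 1, 3 and 10 nM pol δ for 1, 3 and 10 minutes. About 100 mM salt should further suppress unclamped synthesis.
2. The template may be unsuitable. PCNA slides off free ends, and a short oligo leaves little room for stimulation. I'd use primed M13 with saturating RPA, or block the ends with biotin and streptavidin.
3. Loading conditions may be wrong. I'll preincubate DNA with 20 nM RFC, 50 nM PCNA trimer, 1 mM ATP and 8 mM magnesium for five minutes before starting synthesis.
4. The RFC or PCNA may be inactive. I'll ask next door for fresh aliquots and a template that works for them.

Last week's annealing is only a suspect if most primer stays unextended even with excess polymerase.

Next gel, I'll run the titration with and without PCNA, plus no-RFC and no-ATP lanes, and compare product length, using alkaline agarose for M13. If nothing shifts, I'll run next door's working reaction and swap in my components one at a time.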